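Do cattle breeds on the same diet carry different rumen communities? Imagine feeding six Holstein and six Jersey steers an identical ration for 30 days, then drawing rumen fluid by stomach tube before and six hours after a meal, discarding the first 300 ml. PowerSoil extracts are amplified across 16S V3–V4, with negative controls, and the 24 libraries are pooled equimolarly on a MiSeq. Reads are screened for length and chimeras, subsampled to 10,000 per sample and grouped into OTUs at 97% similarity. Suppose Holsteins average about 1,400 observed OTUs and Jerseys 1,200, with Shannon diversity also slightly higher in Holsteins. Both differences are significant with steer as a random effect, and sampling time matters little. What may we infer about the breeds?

Ten thousand reads will not exhaust a rumen community, so it is fair to ask whether depth produced the gap. Many rare organisms will be missed, and 1,400 and 1,200 are not total richness. But every sample is compared at the same depth, and Shannon diversity, which depends much less on the rare tail, points the same way. Jerseys would need a considerably longer hidden tail to reverse the richness ranking, and even that would leave the difference at this depth intact. Some of the Holstein advantage may simply reflect greater evenness.

The stomach tube also brings in saliva and oral microbes, admits air and favours liquid over fibre-attached cells. To create this result, those effects would have to differ consistently by breed. Discarding 300 ml removes most saliva, dilution alone barely changes proportions, and brief air exposure does not erase the DNA of anaerobes. The gap also holds before and after feeding, which argues against a passing effect of meals or salivation.

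At the bench, beads shear DNA and lyse cells unevenly, inhibitor removal and silica columns lose some DNA, reagents add traces of their own, and primers and PCR introduce bias and spurious variants. These would have to favour Holsteins by about 200 OTUs. With abundant rumen DNA, negative controls, chimera screening, identical processing and one pooled run, I see no plausible reason that they would.

You can infer that, on this ration, these Holstein steers carry modestly more diverse rumen fluid bacterial communities than the Jerseys, with about 17% more observed OTUs at equal depth and little dependence on sampling time. This is an association with breed, which could arise through intake, passage rate or early rearing as well as host genetics. It does not show better digestion or identify which organisms differ. For the latter, compare community composition and taxon abundances in the same data.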